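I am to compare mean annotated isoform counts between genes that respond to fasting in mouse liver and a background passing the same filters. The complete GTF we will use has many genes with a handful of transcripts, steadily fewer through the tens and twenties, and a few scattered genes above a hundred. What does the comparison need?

Some annotations have a ceiling on transcripts per gene, as Ensembl's salmon Ssal_v3.1 release 112 does at ten. The top count then means "this many or more", and averaging it as exact can mislead. The warning sign is an abrupt end or a crowd of genes at the maximum.

Our full file tapers gradually to isolated genes beyond a hundred, so there is no ceiling to distort the means. I will keep every eligible gene, use the annotated counts as they stand, and compare the fasting genes with their background as usual.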